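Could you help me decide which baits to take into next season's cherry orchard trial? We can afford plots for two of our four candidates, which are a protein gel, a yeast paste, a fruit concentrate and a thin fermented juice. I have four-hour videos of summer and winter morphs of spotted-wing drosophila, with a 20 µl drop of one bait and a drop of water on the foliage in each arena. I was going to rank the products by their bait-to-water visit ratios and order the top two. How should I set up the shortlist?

Flies visit and linger at a persistent, moist droplet even when it has no food value. Plain agar can receive several times the visits that water does, so your ranking could reward the thickest products simply for remaining on the leaf. Before ordering, find out which candidates beat a food-free droplet.

1. Prepare a blank by heating agar in water, without sugar, dye or preservative. Try 1–2%, which is only a starting range, and use a fly-free pilot to find a gel that stays raised and bait-sized for four hours. Dispense 20 µl while warm, without scalding the foliage.
2. Pair every candidate directly with agar. Also run agar against water to measure the blank's own appeal, and run the candidates against each other. Keep a juice-against-water pairing if the juice dries quickly, since agar will outlast it.
3. Put two droplets in each arena on opposite leaves or leaflets, randomise sides and provide separate drinking water. Test the morphs separately.
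4. Log drying times and continue scoring the original spots, because flies feed on residue.
5. With arenas as replicates, compare visits by a paired test and model contact time separately. Report bait-to-agar ratios with confidence intervals, then repeat for the period before drying.
6. Keep each pairing separate. Visits to a blank depend heavily on what lies beside it, so do not pool blanks or multiply ratios to convert your existing videos.

Favour candidates that beat agar, and use their direct contests to choose between them. If none does, you have no demonstrated ingredient attraction on which to base the order, although the products might still stimulate feeding.

The evidence for this blank comes from one laboratory strain, so your agar-against-water arenas are an important local check. Only the orchard trial can tell you whether the shortlisted baits work outdoors.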